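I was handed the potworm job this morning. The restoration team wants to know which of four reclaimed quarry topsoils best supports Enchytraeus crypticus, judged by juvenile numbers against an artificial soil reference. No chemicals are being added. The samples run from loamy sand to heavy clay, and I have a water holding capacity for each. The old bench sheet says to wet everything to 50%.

That could rank them by thirst. Artificial soil is fine at 40–60%, but clay can be around −1,600 hPa even at 60%, because its tiny pores withhold water. I need equal matric potential.

I'll measure retention curves, find the reference's potential at 55% (probably −40 hPa, pF 1.6), and water each topsoil to match. I shouldn't flinch if that takes 65–80% of capacity. After two days I'll put a tensiometer in spare jars. I'm borrowing this target from limited earthworm work, so I'll first check that potworms breed well there.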